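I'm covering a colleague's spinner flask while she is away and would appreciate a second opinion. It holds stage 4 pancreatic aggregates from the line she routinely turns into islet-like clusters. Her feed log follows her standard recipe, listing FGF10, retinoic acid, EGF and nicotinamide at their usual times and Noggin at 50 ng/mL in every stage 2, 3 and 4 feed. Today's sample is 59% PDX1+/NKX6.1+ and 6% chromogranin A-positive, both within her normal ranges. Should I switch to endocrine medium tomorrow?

Yes, switch tomorrow. The thing I looked for in your message was whether the cells had been patterned without a BMP inhibitor. Under those conditions, a respectable progenitor count can conceal cells that also express the intestinal factor CDX2, and endocrine induction may largely fail. I would then have asked you to measure CDX2 among the double-positive cells before committing the flask.

Her log shows continuous Noggin over the relevant stages, in a line that regularly completes this protocol. That concern therefore doesn't apply, and you can read the 59% in the ordinary way. The small chromogranin-positive population is normal for her cultures and is no reason to wait.

1. Save the flow files and record that the batch met her criteria.
2. Let the aggregates settle and exchange the medium according to her schedule.
3. Keep her stirring speed, volume and feeding times, since her experience applies to the process as she runs it.
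4. Collect the customary final sample for C-peptide and NKX6.1, so that she can compare this run with her others.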